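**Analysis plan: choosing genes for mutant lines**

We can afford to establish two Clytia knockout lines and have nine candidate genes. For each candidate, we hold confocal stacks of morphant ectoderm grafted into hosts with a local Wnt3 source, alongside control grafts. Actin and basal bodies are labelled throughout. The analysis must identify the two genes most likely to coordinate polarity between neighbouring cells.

The obvious ranking uses average host reorientation across surviving grafts. However, poorly integrated grafts can create aboral poles without knockdown, promoting irrelevant genes.

We will first examine actin in three dimensions, with basal bodies hidden, flagging protrusions, rosettes and smooth borders ringed by elongated cells. Rankings will compare only flush, unflagged grafts with equivalent controls, and flagged frequencies will be reported separately. Aboral reversal sparing oral and lateral neighbours will support a candidate, while negatives near Wnt3 will remain undecided. Because evidence for this pattern is limited, finalists require confirmation by blastomere injection.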